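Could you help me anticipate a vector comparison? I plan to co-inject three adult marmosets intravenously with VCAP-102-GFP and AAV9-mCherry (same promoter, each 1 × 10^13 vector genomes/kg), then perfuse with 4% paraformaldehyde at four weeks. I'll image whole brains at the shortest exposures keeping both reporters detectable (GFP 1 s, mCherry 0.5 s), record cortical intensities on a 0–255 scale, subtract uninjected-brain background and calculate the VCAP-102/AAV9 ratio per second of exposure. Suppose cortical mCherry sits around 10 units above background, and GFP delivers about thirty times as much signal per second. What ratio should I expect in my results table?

Dividing intensity by exposure time is a method for specimens whose signals all fall within the camera's linear range, so the first question is whether these brains qualify. Cortical mCherry at 10 units in 0.5 s gives 20 units per second. GFP at thirty times that rate would give 600 units above background in its 1 s exposure, but the scale stops at 255. Avoiding saturation would require a true ratio below about 13, and this one is more than twice that. Neither background subtraction nor exposure correction can recover the clipped signal.

Reading the ratio as a comparison of capsids also assumes that the reporters are detected equally well. GFP and mCherry differ in brightness, excitation efficiency and transmission through fixed tissue. That could shift the inferred capsid advantage severalfold, although it does not alter this prediction, because the thirtyfold figure already describes the signal.

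The table should therefore show a ratio of about 12 instead of 30. The ceiling is (255 minus GFP background) divided by 20, which is 12.75 with no background and 11.75 with a background of 20. Shorten the GFP exposure to about 0.2 s, giving roughly 120 units above background, and image the uninjected brain at that same setting. With linear camera output and no cortical pixels at 255, the calculation should return about 30. Vector genome counts in cortex would then help separate capsid delivery from reporter brightness.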